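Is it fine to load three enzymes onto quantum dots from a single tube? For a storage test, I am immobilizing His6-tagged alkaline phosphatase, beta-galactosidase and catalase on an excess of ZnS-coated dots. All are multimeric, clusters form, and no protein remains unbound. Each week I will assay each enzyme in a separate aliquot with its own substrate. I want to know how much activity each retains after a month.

Yes, premix them. Loading order matters when clustered enzymes pass intermediates along a pathway. In that setting, adding them in reaction sequence at 10-minute intervals may increase flux, although reports conflict and it is worth checking side by side. Your enzymes each receive their own substrate in separate assays, so there is no handoff to improve. Combine the proteins, add the dots, and incubate every batch equally. Then measure the starting activities and express each weekly result as a fraction of that enzyme's initial value.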